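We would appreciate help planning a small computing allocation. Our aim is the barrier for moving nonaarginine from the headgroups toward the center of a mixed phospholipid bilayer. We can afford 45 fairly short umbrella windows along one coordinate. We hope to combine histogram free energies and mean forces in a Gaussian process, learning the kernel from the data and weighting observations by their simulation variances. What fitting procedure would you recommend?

Change the weighting so that the noise is inferred. With the kernel and score below, holding it at your simulation variances drives the length scale to collapse. You would get something like six times the error and double the uncertainty.

Generate the value and derivative covariance K from w² exp[−(x−x′)²/(2ℓ²)]. Use C = K + blockdiag(σf²I, σd²I) with 10⁻⁸ jitter, leaving both histogram noise σf and force noise σd unknown. Broad normal priors on all four logarithms are a sensible start, provided they permit noise far above sampling error.

Compute P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, with H holding window indicators for histograms and zeros for forces. For observations y, sample ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus log priors. Use four dispersed No-U-Turn chains, 500 warmup steps and 1,000 draws, requiring R̂ below 1.01, effective sample sizes above 200 and no persistent divergences.

Check that ℓ is neither multimodal nor far below your spacing. Combine the average conditional covariance with the covariance of the conditional means, and quote the barrier from the averaged profile, noting that its error bar probably runs small.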